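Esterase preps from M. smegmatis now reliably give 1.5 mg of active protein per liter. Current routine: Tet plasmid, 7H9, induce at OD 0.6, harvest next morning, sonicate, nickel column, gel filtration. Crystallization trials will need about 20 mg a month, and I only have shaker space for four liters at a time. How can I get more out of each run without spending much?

I'd go after biomass first. Four liters currently gives you 6 mg, so doubling the yield would cover your needs in two runs a month.

Supplement the 7H9 to about 0.5% glycerol and 0.5% glucose, keep 0.05% Tween 80, and use baffled flasks no more than a quarter to a third full. In 50 mL cultures, compare that with your current medium and with 2xYT plus Tween, inducing at OD 0.6 or 1.5 and harvesting after 16, 24 and 40 hours. Keep the flasks dark and top up the ATc for longer runs, since it decays. Judge by activity per milliliter of culture after a small nickel pull-down, because host esterases will muddy crude lysate readings.

If TetR is supplied separately from your plasmid, include cells lacking it in that trial, since ATc may not fully lift repression. A gain isn't guaranteed, and constant expression can select for cells that stop producing, so use fresh transformants and check growth and yield before scaling up.

Next, check the pellet, flow-through and washes from one prep. Sonication often leaves mycobacteria unbroken, so if a second round releases much more enzyme, borrow a French press or homogenizer and give it three cold passes. If enzyme is in the flow-through, add resin or batch-bind for an hour. Freezing pellets and pooling two runs into one purification also cuts column losses.

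If the gains are small, four runs a month already gives 24 mg. E. coli at 18 °C deserves a trial if you haven't ruled it out. A nanoliter dispenser would also cut demand, since a 96-condition screen then needs only about 0.2 to 0.3 mg.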